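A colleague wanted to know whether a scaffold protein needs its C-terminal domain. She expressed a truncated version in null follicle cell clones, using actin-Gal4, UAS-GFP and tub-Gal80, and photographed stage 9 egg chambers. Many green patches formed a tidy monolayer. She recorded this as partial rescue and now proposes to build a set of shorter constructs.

The rescue was scored at stage 9. From stage 6, actin-Gal4 can turn non-mutant cells green, probably by overwhelming Gal80, so the tidy patches may never have needed rescuing. Before building anything, she should compare clones with and without the construct before stage 6, or identify later clones by loss of ubiquitin-driven RFP. Handling damage can also erase that marker from healthy-looking cells. She should therefore separate ovarioles with needles, pipette only after fixation, look for twin spots, and check for false patches in identically handled ovaries that cannot form clones.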